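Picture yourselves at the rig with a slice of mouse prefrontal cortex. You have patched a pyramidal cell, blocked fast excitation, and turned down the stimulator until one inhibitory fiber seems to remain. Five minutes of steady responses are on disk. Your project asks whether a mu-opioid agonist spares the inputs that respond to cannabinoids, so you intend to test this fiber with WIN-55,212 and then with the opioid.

How much WIN do you need? You need just enough to get a yes or no. If you wait ten minutes for a handsome plateau, this greasy compound will linger through your opioid test. Chase it with an antagonist, and you have merely changed what sits on the receptor.

So give 1 µM for two minutes and stop, even if the response is still falling. Keep your 300 µm slice submerged at about 32 °C, with the bath running at 10-12 ml/min. Average across the dip, failures included, and compare it with equal stretches of baseline. A sensitive fiber loses very roughly 40%, probably short of the maximum. Now wash in ordinary solution for about five minutes. Add the opioid only when the amplitude holds within its original range.

Support for this recovery is slim and comes from rat hippocampus, so try the pulse and wash alone in your cortex first. If responses stay down, move WIN to the end. And if you suspect receptor cross-talk, give some cells the opioid first.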